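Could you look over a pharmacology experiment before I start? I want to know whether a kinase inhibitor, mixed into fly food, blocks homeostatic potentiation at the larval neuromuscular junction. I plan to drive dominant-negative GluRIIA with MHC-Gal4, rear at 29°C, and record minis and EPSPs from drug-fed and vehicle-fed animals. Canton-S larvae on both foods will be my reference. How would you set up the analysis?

Add MHC-Gal4 heterozygotes on both foods and make them your reference. The driver alone gives smaller minis and nearly normal EPSPs, so quantal content exceeds wild type by roughly a third at 25°C and half at 30°C. Against Canton-S, you would count that offset as a response to the receptor transgene. Keep Canton-S to measure the offset and to check transgene-only larvae.

Also move to 25°C if expression suffices. At 29°C the dominant negative is only partly compensated, losing about a third of its EPSP without any drug, and at 30°C compensation is lost. Retest any warm failure at 25°C with expression verified.

For each food, compare dominant-negative larvae with the driver on mini amplitude, EPSP amplitude and quantal content, which is mean EPSP over mean mini. Don't require quantal content to differ from Canton-S too, because a blocked junction can match it.

Call the inhibitor a blocker if vehicle-fed larvae maintain their EPSP despite smaller minis, while drug-fed larvae lose EPSP amplitude along with mini amplitude, relative to drug-fed driver controls.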